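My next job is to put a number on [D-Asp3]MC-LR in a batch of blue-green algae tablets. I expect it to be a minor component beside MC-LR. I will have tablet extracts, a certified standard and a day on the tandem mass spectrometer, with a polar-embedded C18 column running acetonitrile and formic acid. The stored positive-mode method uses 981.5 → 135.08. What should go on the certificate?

A quick integration could credit other compounds to my analyte. Isomers missing an Adda backbone methyl overlap it on this column and share that transition. Evidence for them in supplements is limited, so I will run tablet extract beside the standard and look under the peak for 553.3, 361.2 and 585.3. If these rise together beyond the standard's signals, they are present. I would then try 539.3, confirming with a standard that [Dha7]MC-LR, which also gives it, separates. In that case, my certificate says "summed isomers" until a selective transition is validated.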